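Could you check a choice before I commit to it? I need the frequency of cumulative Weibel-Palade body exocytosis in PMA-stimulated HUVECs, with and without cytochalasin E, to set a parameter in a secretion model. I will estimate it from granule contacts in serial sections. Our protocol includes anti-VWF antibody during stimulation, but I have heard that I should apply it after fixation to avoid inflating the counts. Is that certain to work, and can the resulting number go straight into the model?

Yes, moving the antibody to after fixation removes the antibody-dependent increase. In your system, drug and antibody together bring contacts from roughly a tenth of fused granules to roughly half. Cytochalasin E by itself does not raise them, and antibody by itself adds only a little. Your present protocol would build a large, false dependence on the drug alone into the model.

Pretreat with 1 µM cytochalasin E or vehicle for 15 minutes, and keep it present through 10 minutes of 100 ng/ml PMA. Use antibody-free medium at the same pH throughout. Fix, label external VWF with antibody and 10 nm gold, and score coded serial sections from at least three independent experiments. Divide the fused granules touching another granule by all fused granules scored.

That number is a contact frequency, so it cannot simply be entered as a fusion probability. Touching granules have not necessarily merged, and those that have emptied may escape labelling. Switch to labelling after fixation, enter the result as contact frequency, and use live imaging for any parameter that must represent actual merging.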